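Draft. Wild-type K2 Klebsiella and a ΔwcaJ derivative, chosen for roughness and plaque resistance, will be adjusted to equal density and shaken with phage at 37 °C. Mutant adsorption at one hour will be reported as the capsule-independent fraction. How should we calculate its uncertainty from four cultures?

Comments. The calculation equates damaged with absent, yet what survives damage may still work. Clipping one residue from the proteasome's Rpt2 docking tail hides a role that removing three reveals, possibly because contacts remain. Surviving polysaccharide could likewise inflate your fraction, beyond any error bar.

Even ΔwcaJ can keep large polymer and adsorb most phage in an hour, probably through it, while similarly rough mutants barely bind. Evidence across labs is mixed, so check first:

1. Add at least one different capsule mutant.
2. Sample at 10 and 60 minutes, ending wild type before progeny appear.
3. Inspect polysaccharide from 10⁹ CFU per strain on an alcian blue gel, especially above 250 kDa.
4. Report each mutant's mean and interval separately, reserving "capsule-independent" for binding without detectable polymer.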